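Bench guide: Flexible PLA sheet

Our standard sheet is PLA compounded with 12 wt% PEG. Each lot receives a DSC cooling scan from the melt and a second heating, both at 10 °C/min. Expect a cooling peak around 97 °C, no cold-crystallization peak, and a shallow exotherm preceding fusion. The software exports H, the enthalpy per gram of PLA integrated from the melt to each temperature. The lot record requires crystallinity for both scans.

1. Assume cooling yields α, because PEG lowers its formation temperature. Choosing α′ from peak position overstates crystallinity roughly 1.3-fold.
2. Record Xα as the largest cooling H/Δhα, where Δhα = 45.7 + 0.74T − 0.0011T² J/g (T in °C).
3. On heating, add (H − XαΔhα)/(Δhα − 24.8) to Xα. This counts gradually formed α′, which can explain the exotherm by itself. Past that exotherm, use H/Δhα, since α′ has converted.
4. Log both assignments as provisional until checked by diffraction, because at this composition they rest on DSC alone.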